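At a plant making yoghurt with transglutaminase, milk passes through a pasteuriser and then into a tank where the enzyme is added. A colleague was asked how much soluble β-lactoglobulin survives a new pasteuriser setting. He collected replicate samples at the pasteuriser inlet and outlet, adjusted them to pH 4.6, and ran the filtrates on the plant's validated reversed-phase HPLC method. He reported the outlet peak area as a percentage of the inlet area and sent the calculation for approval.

His calculation is appropriate. Whey peak areas become doubtful once transglutaminase has acted on the sample, because cross-linked products probably elute beneath them and can conceal a loss of monomers. A claim about milk from the enzyme tank would need support from another kind of separation, such as SDS-PAGE.

Both of his sampling points, however, lie upstream of that tank. He analysed ordinary raw and pasteurised milk, which contains no products of the enzyme and is the material the method was validated for. Adjusting to pH 4.6 removes casein and heat-denatured whey protein, so the filtrate peak measures the soluble β-lactoglobulin he was asked about.

The review needs only the usual checks. Confirm that the areas fall within the calibration range, that dilution during acidification was allowed for, and that the replicates agree. Survival is then 100 × corrected outlet area ÷ corrected inlet area, reported with its uncertainty. A value near 100% can be read as little heat denaturation, and the report can be approved without a gel.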